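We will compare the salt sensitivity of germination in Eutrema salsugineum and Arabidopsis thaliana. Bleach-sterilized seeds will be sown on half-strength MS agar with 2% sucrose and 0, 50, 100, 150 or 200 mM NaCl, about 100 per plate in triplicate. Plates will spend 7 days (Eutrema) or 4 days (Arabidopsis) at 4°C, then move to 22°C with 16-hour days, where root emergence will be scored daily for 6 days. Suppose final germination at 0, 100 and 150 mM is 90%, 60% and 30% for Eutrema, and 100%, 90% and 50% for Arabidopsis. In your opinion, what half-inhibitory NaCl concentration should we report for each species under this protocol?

The two species start from different salt-free germination, so each needs its own baseline. Half of the control value is 45% for Eutrema and 50% for Arabidopsis. Using an absolute 50% for both would give about 117 mM for Eutrema, wrongly counting its dormant or dead seeds as inhibited by salt.

Chilling on salt might also contribute to the inhibition, and this would not cancel exactly, because Eutrema receives three more days of it. However, the salt-free controls share each species' chilling, and their 90% and 100% germination shows that dormancy is largely released. Every seed also remains on salt through the warm period, when most root emergence occurs. Closing the gap between species would require those extra cold days to shift Eutrema's midpoint by about 25 mM, which nothing here suggests. Any such contribution is in any case part of sensitivity under the stated protocol.

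Salt also delays germination, so a six-day endpoint may count some slow seeds as inhibited. The daily scores will show whether counts have levelled off, but the day-six value is valid either way. A lower value for Eutrema is biologically reasonable, since a halophyte can tolerate salt as a plant while withholding germination in it.

By linear interpolation, Eutrema reaches 45% halfway between 100 mM (60%) and 150 mM (30%), while Arabidopsis reaches 50% at 150 mM. The values to report are about 125 mM NaCl for Eutrema and about 150 mM for Arabidopsis, defined as halving day-six germination relative to each salt-free control, with the chilling periods stated.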